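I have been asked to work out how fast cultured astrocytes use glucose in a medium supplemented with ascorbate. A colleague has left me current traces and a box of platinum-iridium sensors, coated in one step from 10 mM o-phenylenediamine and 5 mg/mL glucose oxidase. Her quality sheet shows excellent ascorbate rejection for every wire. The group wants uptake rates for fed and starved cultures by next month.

These traces arise as the sum of two currents, one from peroxide made by trapped enzyme and one from ascorbate leaking through the film. Her sheet covers only the second. Dilute monomer can seal well while trapping so little active enzyme that sensitivity is tens of times lower, however enzyme-rich the bath. Decaying ascorbate could then masquerade as glucose uptake.

Before calculating rates, I will do three things.

1. I will coat several controls from 300 mM monomer and 1 mg/mL enzyme, which should be enough enzyme at that concentration.
2. I will calibrate both sets, fit J = Jmax/(1 + KM/[glucose]), and compare Jmax/KM. A low Jmax with a normal peroxide response would point to missing activity.
3. I will divide ascorbate current by glucose current at the medium's concentrations.

If her sensors have a much worse ratio, I will repeat the recordings with the new ones. Laboratories disagree about this monomer effect, so my controls must settle it. I will also recalibrate after recording, since long-term stability is uncertain.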